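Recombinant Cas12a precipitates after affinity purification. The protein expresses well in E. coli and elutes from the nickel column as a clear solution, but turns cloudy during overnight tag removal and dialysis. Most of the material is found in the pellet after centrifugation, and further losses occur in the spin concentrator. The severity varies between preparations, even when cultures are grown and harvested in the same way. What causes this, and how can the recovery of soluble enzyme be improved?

The likeliest cause is salt dropping too low during dialysis while the protein is concentrated. Differences in eluate concentration and bound nucleic acid would explain the variability.

1. Dialyse at 4 °C against 20 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol and 1 mM TCEP, keeping protein near 1 mg/mL.
2. If A260/A280 exceeds about 0.8, remove nucleic acid with a 1 M NaCl column wash.
3. Add 1 mM EDTA after elution to capture leached nickel, removing it before further nickel chromatography.
4. Concentrate in five-minute spins, mixing between them to prevent buildup at the membrane.

To identify the trigger, hold aliquots overnight in 150 and 500 mM salt, with and without protease. If only cleaved samples precipitate, keep the tag, since tagged Cas12a is usually active.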